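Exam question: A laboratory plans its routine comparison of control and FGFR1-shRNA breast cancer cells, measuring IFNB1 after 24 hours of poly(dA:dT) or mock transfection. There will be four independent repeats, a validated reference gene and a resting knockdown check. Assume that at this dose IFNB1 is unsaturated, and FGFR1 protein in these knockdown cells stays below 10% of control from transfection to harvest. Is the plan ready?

Model answer: A check made only at rest invites the question of whether the depletion survives treatment. If it doesn't, the groups converge and an effect may be missed. Poly(dA:dT) can restore shRNA-silenced mRNA within 24 hours, even with controls unchanged, which is why a null ordinarily calls for measuring the target in stimulated cells.

To hide an effect, however, that recovery must put protein back during the assay. Here the protein stays depleted for the whole stimulation, in the same cells at the same dose.

The plan is ready. Rebound could not explain a null result, so there is no need to replace the hairpin on that account. Run the four groups and test the shRNA-by-stimulus interaction on IFNB1 ΔCq.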